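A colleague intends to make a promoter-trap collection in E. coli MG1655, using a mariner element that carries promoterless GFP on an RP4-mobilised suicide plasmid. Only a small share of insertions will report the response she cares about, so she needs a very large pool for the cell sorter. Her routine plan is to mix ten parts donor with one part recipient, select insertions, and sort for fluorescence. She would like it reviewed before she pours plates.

The sorting plan is sound, but the mating works against her need for a large pool. Intact RP4 shields its new host from further mating through the entry exclusion gene trbK, and her plasmid has no such gene. A tenfold donor excess therefore exposes recipients to lethal zygosis, in which the transfer machinery leaves many unable to form colonies. She could recover fewer trap lines than at 1:1 while the edited share of survivors still looks healthy.

I recommend adding trbK inside the mariner element, pointing away from GFP so that its promoter does not light up the trap. She should express it from BBa_J23108, with a ribosome-binding site set to 50,000 units using the De Novo DNA calculator. At her ratio, this protection gives tens of times more edited E. coli. The gene remains in every line and could influence growth or later RP4 crosses.

She should then mate for 5 hours on LB agar at 30°C, counterselect the donor, and count distinct insertions, since colonies may be siblings. With that revision, she should proceed.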